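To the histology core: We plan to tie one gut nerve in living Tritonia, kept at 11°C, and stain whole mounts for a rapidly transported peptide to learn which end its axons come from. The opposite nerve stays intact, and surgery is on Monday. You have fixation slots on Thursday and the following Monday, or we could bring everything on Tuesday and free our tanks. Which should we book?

Tuesday would stake everything on one early reading, justified only by transport speed. Whatever develops more slowly would be scored as nothing, much as a weakened bacteria-dissolving enzyme seems dead if the assay stops during its lag. You could spend every animal on unchanged nerves and conclude that ligation fails.

In the Aplysia esophageal nerve at about 15°C, one day shows nothing, two are unreliable, and three reveal fading on the side disconnected from the cell bodies, probably from degeneration. Buildup may not occur. We can only suspect the same of your species in colder water, so book the later slots and split the animals between days three and seven. We will look for loss in each segment against the intact nerve, and report unchanged staining as inconclusive.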